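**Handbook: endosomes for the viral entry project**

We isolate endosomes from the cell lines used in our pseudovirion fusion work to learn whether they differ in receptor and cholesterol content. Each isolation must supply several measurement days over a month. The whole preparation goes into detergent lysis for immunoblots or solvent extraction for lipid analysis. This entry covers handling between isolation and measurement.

1. Freeze single-use aliquots at −80 °C as usual. Freezing is a problem when endosomes must later form planar membranes, which can then dock virus without supporting fusion. Such stocks need 4 °C storage and use within two weeks. These samples will be dissolved, so they never have to form a bilayer.
2. Thaw each aliquot once and lyse or extract it promptly, to limit degradation.
3. Handle all cell lines alike and normalize receptor and cholesterol measurements to total protein, so that differences in yield do not distort the comparison.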